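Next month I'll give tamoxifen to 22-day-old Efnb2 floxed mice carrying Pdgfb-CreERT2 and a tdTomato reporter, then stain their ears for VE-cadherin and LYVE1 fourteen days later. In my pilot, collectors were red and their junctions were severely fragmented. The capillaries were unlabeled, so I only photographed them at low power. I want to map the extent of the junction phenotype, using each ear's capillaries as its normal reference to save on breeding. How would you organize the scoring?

Keep tamoxifen-treated Cre-negative littermates as your reference, and treat the mutant capillaries as potentially affected. They drain into severely damaged collectors, which can disorganize their buttons by day fourteen without recombination or any extra insult. Using them as the baseline would hide that part of the phenotype.

Image capillaries at high resolution in both genotypes. Look for irregular, disrupted VE-cadherin, and do not assume conversion into neat zippers. Measure button length, spacing and orientation against control ranges. The existing evidence is only images, so you will have to establish the affected fraction yourself.

Distinguish segments by valves, blind ends and position, as mutant collectors may turn LYVE1-positive. Sort collector junctions into linear, thick or reticular, jagged, and discontinuous classes, and compare fractions per mouse.

Confirm that abnormal capillaries lack tdTomato, add an earlier harvest to see whether collectors fail first, and test tracer drainage, since impaired flow is plausible but unproven. To learn whether capillaries also need their own Efnb2, you would need sparse or capillary-restricted deletion that leaves collectors healthy.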